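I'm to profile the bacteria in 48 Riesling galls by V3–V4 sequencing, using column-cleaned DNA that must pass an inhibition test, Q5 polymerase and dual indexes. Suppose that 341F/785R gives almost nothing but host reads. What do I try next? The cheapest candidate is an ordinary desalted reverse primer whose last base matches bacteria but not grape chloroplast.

Most people would blame grape polyphenols, but the inhibition test covers those. What bothers me is that my fallback stakes everything on one deliberate error, in a reaction equipped to correct errors. A repair activity can't tell which flaws I meant to keep.

Here the flaw is the terminal mismatch, and Q5 proofreads. It can clip off that base and extend on chloroplast as before. I'd see host reads again and discard a design capable of nearly eliminating chloroplast without blockers. Labs' results are mixed, with one unexplained success in galls using a proofreader and no reported protection, but I won't bank on that.

So I'll order the primer with a phosphorothioate bond between its last two bases, or else use non-proofreading Taq. I'll sequence a few extracts with both standard and modified primers, counting chloroplast, mitochondrial and bacterial reads separately. Only if chloroplast almost disappears will I provisionally plan on 30–90% bacterial reads, with the rest mostly mitochondrial.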